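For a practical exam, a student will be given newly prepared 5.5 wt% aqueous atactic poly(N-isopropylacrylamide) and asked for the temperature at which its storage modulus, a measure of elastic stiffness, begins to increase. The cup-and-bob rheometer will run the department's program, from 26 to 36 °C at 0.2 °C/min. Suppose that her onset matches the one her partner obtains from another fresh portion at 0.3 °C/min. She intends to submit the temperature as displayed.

1. When does this measurement mislead?

At 1–2 °C/min in a cup and bob, this solution's onset reads lower than on slow ramps, and subtracting for sample lag widens the difference. Labs' results vary, which is why fast ramps need comparing with slow ones.

2. Does that concern apply to her?

It does not. She heats at 0.2 °C/min, where the onset has levelled off, as her partner's matching value shows.

3. What should she submit?

She should submit the displayed onset, with no correction and no further runs.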